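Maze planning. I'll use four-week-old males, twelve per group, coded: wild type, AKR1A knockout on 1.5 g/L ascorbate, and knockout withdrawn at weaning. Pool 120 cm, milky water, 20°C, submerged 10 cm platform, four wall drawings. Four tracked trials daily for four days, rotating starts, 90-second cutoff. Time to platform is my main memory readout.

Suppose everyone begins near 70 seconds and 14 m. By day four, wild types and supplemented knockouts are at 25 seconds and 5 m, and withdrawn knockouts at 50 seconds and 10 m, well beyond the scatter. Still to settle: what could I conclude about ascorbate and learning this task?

Time to platform depends on swimming speed as well as on knowing where to go. These knockouts make little of their own ascorbate, and withdrawal could weaken them, so I should check whether they are simply slower. To double the time through weakness alone, they would have to cover about the same 5 m at half the speed.

The distances rule that out. At the start, 14 m in 70 seconds is 0.20 m/s. On day four, 5 m in 25 seconds and 10 m in 50 seconds are both still 0.20 m/s. The withdrawn mice swim just as fast and travel twice as far before finding the platform. Their matching starting performance also argues against a handicap that was there before training.

I could therefore conclude that ascorbate withdrawal impairs learning of this task in young male AKR1A knockouts. They still improve, but by only 20 seconds and 4 m, against 45 seconds and 9 m in the other groups. The two knockout groups share a genotype, which ties the difference to ascorbate supply, and the match between supplemented knockouts and wild types means that 1.5 g/L is enough to support normal acquisition by these measures.

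I'll keep time to platform as the main readout and report path length and speed beside it, using each mouse's daily mean in a repeated-measures comparison of the three groups.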